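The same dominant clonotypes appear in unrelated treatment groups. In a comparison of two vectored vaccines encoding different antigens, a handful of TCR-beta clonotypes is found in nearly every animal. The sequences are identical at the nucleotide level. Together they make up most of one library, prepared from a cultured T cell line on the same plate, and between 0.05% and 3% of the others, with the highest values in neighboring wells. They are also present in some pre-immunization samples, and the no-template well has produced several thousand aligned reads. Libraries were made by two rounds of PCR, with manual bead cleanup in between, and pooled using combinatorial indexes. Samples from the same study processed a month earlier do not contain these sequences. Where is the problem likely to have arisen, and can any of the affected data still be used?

The cell line almost certainly contaminated neighboring wells, most likely during bead cleanup between PCRs, before indexing. Index hopping may contribute, but would follow shared indexes rather than physical distance, so map contamination against both. Test leftover RNA with a clone-specific RT-qPCR to check that it is clean.

Ideally, remake the libraries from clean RNA or stored cells, with fresh reagents, unique dual indexes, scattered blanks and the cell line handled separately. Resequencing the pool won't help.

The earlier batch is usable. For lightly affected samples, remove all cell line clonotypes, flag others found in the blank, renormalize and disclose the filtering. Large private expansions and broad V usage should survive, but don't trust rare clones, richness or sharing between animals, since other wells probably exchanged material too.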